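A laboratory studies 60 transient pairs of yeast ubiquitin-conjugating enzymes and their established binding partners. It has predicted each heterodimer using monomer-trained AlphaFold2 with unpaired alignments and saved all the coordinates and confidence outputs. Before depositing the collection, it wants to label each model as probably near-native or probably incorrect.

These models come from a network trained to fold single chains. When docking fails, the chains usually remain folded but often barely touch, so they should have little interaction energy. Roughly correct poses pack favourably even at middling confidence. Energy therefore separates them better, while interface pLDDT barely improves on pTM and rivals energy only for highly accurate poses. Because clashes obscure this signal, first run coordinate-constrained FastRelax without ramping, then sort by InterfaceAnalyzer's REF15 cross-interface energy, most negative first. Findings differ between labs, so verify this on solved relatives.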